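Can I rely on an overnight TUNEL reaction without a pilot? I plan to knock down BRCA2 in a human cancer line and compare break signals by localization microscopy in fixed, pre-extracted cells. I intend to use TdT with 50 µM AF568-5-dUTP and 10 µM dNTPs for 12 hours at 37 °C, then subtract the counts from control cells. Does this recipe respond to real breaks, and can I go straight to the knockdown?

Yes, it responds to real breaks, as shown in at least one human cancer line, and subtracting controls is right. It is not known to beat other recipes, though, so run one pilot. Shorter reactions or more natural dNTPs reportedly give fewer signals in such cells, but nobody has established that the lost signals are breaks. The highest count could include more background.

Prepare untreated cells and cells given 100 nM camptothecin for one hour. Label both with your recipe, taking 10 µM as total dNTPs, with a one-hour version, and with a 100 µM dNTP version. Include a no-TdT coverslip for each duration. Count clusters per nucleus at identical thresholds, and subtract untreated from damaged for each condition.

Keep the overnight recipe if its difference is clearly largest and its no-TdT count is low. Otherwise, take the largest difference among conditions with low no-TdT counts, choosing the quicker in a tie. Use that condition for the knockdown, co-stain Ku if you mean double-strand breaks specifically, and report BRCA2-depleted cells relative to control cells.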